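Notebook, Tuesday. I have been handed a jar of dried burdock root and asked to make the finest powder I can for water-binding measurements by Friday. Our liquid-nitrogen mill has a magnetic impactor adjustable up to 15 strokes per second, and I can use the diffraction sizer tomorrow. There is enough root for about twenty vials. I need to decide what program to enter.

I am tempted to run flat out, but that could leave the powder twice as coarse as a middling rate would, and extra minutes may not rescue it. So rate comes first. I will grind equal loads at 8, 10, 12 and 15 per second, each for four 3-minute cycles, and take whichever gives the smallest surface-weighted mean diameter. Then I will find the shortest time that reaches the plateau there. Ten is only a thinly supported guess for burdock, so I will repeat the winner and its neighbors with fresh root.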